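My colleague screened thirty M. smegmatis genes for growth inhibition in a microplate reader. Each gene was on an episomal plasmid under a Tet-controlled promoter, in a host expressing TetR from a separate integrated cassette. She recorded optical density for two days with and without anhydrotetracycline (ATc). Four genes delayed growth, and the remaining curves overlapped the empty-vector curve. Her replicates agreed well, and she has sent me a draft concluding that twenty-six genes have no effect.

The draft needs one more assay, which is transformation of all thirty constructs into cells without TetR. A plate reader only reports what happens at the protein level reached, and ATc may release the promoter only partly. An inhibitor held below its threshold gives a normal curve every time. Raising ATc or lowering TetR does not guarantee otherwise.

She should proceed as follows.

1. Electroporate equal amounts of each plasmid into a single batch of repressor-free cells. Include empty vector, a known inhibitor and a no-DNA control.
2. Transform the TetR host with the same preparations and plate without ATc. Normal yields show that the DNA is sound.
3. Count dilutions on selective agar. Divide each construct's colonies per microgram by the empty vector's in that host, and repeat independently.
4. Treat ratios below about 0.01 as positive. Expect inhibitors near a thousandth or less, and do not be persuaded by a tenth. These guides have a narrow basis, so adjust for replicate scatter and repeat borderline cases.
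5. Spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, with intermediate doses to rank potency. Sample liquid cultures within hours, since cells with lost or rearranged plasmids can take over within a day.
6. Call a gene inhibitory if either test is reproducibly positive, noting those revealed only without TetR. Call it non-inhibitory at the expression achieved only if it transforms and grows normally without TetR and is negative on induction.
7. Sequence the promoter and insert from repressor-free transformants of the negatives. For important ones, compare tagged protein with a known inhibitor by Western blot, because detectable transcript does not establish adequate protein.

The revised draft should also avoid claiming that missing colonies prove killing, since growth arrest gives the same result.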